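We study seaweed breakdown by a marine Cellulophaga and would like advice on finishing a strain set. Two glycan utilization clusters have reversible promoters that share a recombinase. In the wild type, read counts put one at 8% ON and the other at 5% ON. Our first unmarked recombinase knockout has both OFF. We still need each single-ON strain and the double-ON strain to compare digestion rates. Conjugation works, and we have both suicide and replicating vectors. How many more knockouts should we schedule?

Orientations in knockouts reflect the population they came from, and yours is overwhelmingly double-OFF. Independent switching would put double-ON at 0.4%, so being 95% sure of catching it would take ln(0.05)/ln(0.996), roughly 750, unrelated knockouts.

You probably need no more. Express the recombinase from your replicating vector in the existing mutant, where it can shuffle the promoters without the wild type's preference. Then get rid of the vector to make the new arrangements permanent.

Keep the antibiotic on until both directions of each promoter amplify well, with mutant and wild-type DNA for comparison. Loss of the preference has been shown only in one gut species, so measure your own frequencies by qPCR and put the rarest into the same formula. If they remain lopsided, grow longer or alter expression.

Afterward, propagate a few separate cultures without selection and genotype the drug-sensitive colonies. Save independent representatives that are PCR-negative for vector and recombinase and stable on passage. Build any absent arrangement by allelic exchange. Before digestion assays, sequence the switches and measure both clusters' transcripts in every strain.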